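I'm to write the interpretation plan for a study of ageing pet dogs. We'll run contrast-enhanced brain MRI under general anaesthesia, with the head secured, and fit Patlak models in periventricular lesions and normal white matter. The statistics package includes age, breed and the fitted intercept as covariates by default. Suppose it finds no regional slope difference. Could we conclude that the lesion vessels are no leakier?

Movement blurring small lesions would be the usual objection, but these dogs will be anaesthetised and held still.

I'm less comfortable that a volume is standing in for an area. That substitution depends on shape: doubling a tube's width doubles its wall but quadruples its contents. Correcting by contents can therefore overcorrect wherever tubes widen.

Our slope blends permeability with vessel surface, whereas the intercept is plasma volume (vp). If canine lesions have fewer, wider vessels, as human ones can, the default could subtract a real leak. That's conjecture in dogs, and even human reports disagree on lesion vp.

So a null adjusted result wouldn't rule out leakier vessels. I'll check and report vp in both regions, run the within-dog comparison with and without it, and give both confidence intervals. Any statement about permeability itself will wait for an independent surface estimate by which to divide the slope.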